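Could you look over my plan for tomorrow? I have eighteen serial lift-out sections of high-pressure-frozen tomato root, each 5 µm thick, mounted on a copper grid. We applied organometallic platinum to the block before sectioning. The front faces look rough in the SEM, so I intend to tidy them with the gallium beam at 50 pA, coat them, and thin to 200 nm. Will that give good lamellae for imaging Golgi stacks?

Add a platinum cap before you tidy those faces. Sectioning created uncoated tops, and polishing through them leaves you prone to curtaining even at 50 pA. The likely explanation is that bumps on top become grooves in the face, which then coats unevenly.

1. Face the grid directly toward the injector and deposit organometallic platinum on the tops for around 20 seconds.
2. Bring the grid perpendicular to the beam and run a cleaning cross-section through the cap along each front edge. Use 30 kV and a depth setting near 4 µm. With the cap present, 1 nA is gentle enough.
3. Confirm that the faces are smooth, tilt back to about 10°, and coat them for around 60 seconds.
4. Thin in stages from 1 nA downward, finishing at 50 pA with 0.4–0.8° of overtilt.

Not every lab sees a benefit, and its size has not been measured, so try this on one section first. Lengthen the relevant deposition if either layer mills away. In the cryo-TEM, you want an uninterrupted platinum rim and very little streaking.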